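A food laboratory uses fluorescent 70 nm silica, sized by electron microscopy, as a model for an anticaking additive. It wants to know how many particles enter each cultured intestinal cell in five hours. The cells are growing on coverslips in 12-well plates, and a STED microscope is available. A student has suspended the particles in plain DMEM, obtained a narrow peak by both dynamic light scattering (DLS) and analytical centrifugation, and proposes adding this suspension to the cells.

**1. Is this suspension suitable for counting?**

No, it needs serum. Both tests describe particles in liquid, but without serum, silica can still form micrometre-sized agglomerates on membranes and cling to glass through washing. These masses saturate the STED detectors. Reducing excitation makes single particles disappear, and watershed segmentation finds no intensity minima at which to divide the masses, so counting can fail completely. Serum prevents such large agglomerates, probably because adsorbed proteins stabilise the particles and reduce adhesion.

**2. How should the student expose the cells and check dispersion?**

Convert mass concentration C to number concentration with N = C/(ρπd³/6), using the electron microscopy diameter d and ρ of about 1.8 g/cm³. Start near 9 × 10¹⁰ particles/mL, here about 29 µg/mL. Freshly dilute the aqueous stock into DMEM with 10% fetal bovine serum, and replace each well's medium with 1 mL. Incubate for five hours at 37 °C under the usual CO₂, wash twice, and fix.

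Judge dispersion by imaging a pilot coverslip. It should show discrete spots without large surface clumps. If clumps appear, lower the dose. Confirm membrane integrity by lactate dehydrogenase release. The evidence comes from one lung cell line, so this pilot is essential for intestinal cells.

**3. How do the images become counts?**

Collect whole-cell stacks with about 30 nm pixels and 130 nm steps. Deconvolve, apply Otsu thresholds, split signals by watershed, and count only objects wholly inside the filled membrane outline.

Report objects separately from estimated particles, since a spot may contain several. For an agglomerate of width w, compare w/d for a chain, 0.91(w/d)² for a sheet, and 0.74(w/d)³ for a sphere. The range is rough because blur inflates widths and bleaching hides dim particles. State that the result describes uptake with serum, as uptake without it may be higher.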